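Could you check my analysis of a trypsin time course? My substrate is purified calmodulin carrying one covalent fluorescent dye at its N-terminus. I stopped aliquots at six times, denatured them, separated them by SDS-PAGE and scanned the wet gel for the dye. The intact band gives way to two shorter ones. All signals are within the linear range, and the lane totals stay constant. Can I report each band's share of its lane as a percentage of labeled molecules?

Yes, you can. Shares of signal become unreliable when an antibody provides the readout, because it may detect a protein and its fragments with very different efficiencies even when all contain its epitope. Such blots need comparison with an independent measurement. You are reading a covalent dye directly in the gel, so every visible molecule carries one reporter, and neither transfer nor antibody binding is involved. Your steady lane totals also suggest that little label is being lost.

Go ahead with ordinary densitometry:

1. Outline the three bands in each lane and subtract local background.
2. Calculate each percentage as 100 × band intensity/sum of the three intensities.
3. Subtract the intact percentage from 100 to obtain the percentage cut at least once, using an undigested sample as the baseline.
4. Plot the values against time, and repeat with independent digests to estimate uncertainty.

In the legend, describe the shorter bands as products retaining the labeled N-terminus, since the pieces released from the other end carry no dye.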